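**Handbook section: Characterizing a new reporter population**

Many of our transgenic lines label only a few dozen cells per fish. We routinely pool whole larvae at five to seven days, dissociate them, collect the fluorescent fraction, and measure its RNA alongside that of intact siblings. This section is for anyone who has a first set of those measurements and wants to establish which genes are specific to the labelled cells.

Enrichment over whole-animal RNA favours abundant, tissue-exclusive transcripts from any cell type that the sort concentrates, whether or not you wanted it. For such genes, the ratio is roughly (s·x + b)/(r·x + b), with s and r the type's RNA shares in the sort and reference, x the expression within that type, and b the background. Large x gives nearly s/r, while small x gives nearly one. Enzymes from a little co-sorted pancreas can therefore lead the table, ahead of stress genes and true markers. This does not happen in every line, so check yours.

1. **Measure the autofluorescent share.** Apply your gate to reporter-negative siblings, divide their positive-event rate by that of transgenics, and narrow the gate if the result is appreciable. Digestive cells can survive both GFP-versus-PE gating and inspection by eye.
2. **Examine the viscera.** Look for faint reporter signal, which negative siblings cannot reveal. Test a small sort by qPCR for chymotrypsinogen, elastase and trypsin. If they are enriched, dissect off the viscera or demand a second label. The benefit of these first two steps has not been established, so repeat the assay after any change.
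3. **Identify where the leading genes are normally made.** Never skip this step. A run of products from one organ suggests co-sorting, and unfamiliar genes that follow it across replicates are suspect too. Reproducibility is no defence, because the same cells can enter each time.
4. **Let known markers set your depth.** Find those restricted to the target tissue and consider everything down to their level. Useful genes can lie a hundred or more places down. Genes shared with other tissues may barely be enriched even when your cells express them.
5. **Confirm location in intact animals.** Use in situ hybridization on candidates spread through that interval, because qPCR of the sorted sample repeats its contamination. Plan for most probes to be inconclusive or insufficiently specific. Check stress-like candidates too, since a real marker can resemble an immediate-early gene.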